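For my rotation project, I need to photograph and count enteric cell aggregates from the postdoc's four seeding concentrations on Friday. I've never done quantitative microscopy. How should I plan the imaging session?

Image every sample with identical settings and a sampling rule chosen beforehand. Ask the postdoc for spares of the lowest and highest concentrations before Friday so you can rehearse everything, including the analysis. If these are embryonic avian cells in rotation culture, the densest may give smaller and far more numerous aggregates, so choose magnification for that sample and the number of fields for the sparsest.

- Confirm the replicates and what counts as an aggregate, including a minimum size. Tally smaller clusters separately, since excluding them can hide a size difference. Book about three hours and have someone code the samples.
- Transfer equal volumes to flat-bottomed wells using wide-bore tips rinsed in BSA. Mix gently before each transfer, because large aggregates sink quickly.
- Use brightfield at 4× or 10× for counting and try 20× phase contrast for sizing, with fixed illumination and exposure. Photograph a stage micrometer for calibration.
- Tile the whole well if possible. Otherwise, take about ten predetermined fields spanning centre and edge, or enough for 50 to 100 aggregates per replicate in the sparsest condition.
- Alternate between concentrations and keep waiting samples in their usual culture conditions, since settled aggregates can fuse.
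- Save TIFFs, and check and back them up before discarding anything.

In Fiji, set the scale, threshold, and use Analyze Particles for count and area, checking a few images by eye. If many aggregates touch, outline them manually. Report both number and size, summarised per culture, because aggregates from one tube aren't independent replicates.

Just before imaging, slide the plate side to side to spread the aggregates, as swirling piles them in the middle.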